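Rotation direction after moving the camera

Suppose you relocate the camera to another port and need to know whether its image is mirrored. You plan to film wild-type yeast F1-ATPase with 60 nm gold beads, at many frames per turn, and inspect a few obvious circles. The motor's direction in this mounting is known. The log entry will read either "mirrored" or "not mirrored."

Use the obvious circles, as planned. Hand-picking matters for population speed: with this enzyme and bead, circles timed by angle give a maximum about 20% below that from power-spectrum selection and measurement. Your log needs only the direction of rotation, which slow and fast motors show equally well.

Plot cumulative angle against time for each chosen bead, keeping your usual axis convention, and compare the sign of the slope with the known direction. Enter "mirrored" if it is reversed and "not mirrored" if it matches.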